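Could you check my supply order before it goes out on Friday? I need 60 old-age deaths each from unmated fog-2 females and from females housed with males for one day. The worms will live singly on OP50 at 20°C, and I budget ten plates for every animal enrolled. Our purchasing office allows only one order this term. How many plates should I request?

Most people would add a tenth for losses, as with hermaphrodites, but that could leave you with half your target. Vulval rupture can remove over half of unmated females. One day of mating nearly eliminates it, yet costs about half through internal hatching. Wall desiccation barely matters.

Divide 60 by a retention of 0.40–0.45 and enroll about 150 per group. That means 3,000 plates, plus extras for failed matings. Findings differ between laboratories, so follow your first batch until all have died and check the losses by cause.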